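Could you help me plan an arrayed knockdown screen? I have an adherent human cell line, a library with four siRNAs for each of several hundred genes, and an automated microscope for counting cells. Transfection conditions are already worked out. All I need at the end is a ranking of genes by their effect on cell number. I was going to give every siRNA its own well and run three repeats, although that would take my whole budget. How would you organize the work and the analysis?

I would pool each gene's siRNAs and screen in duplicate, taking two wells per gene where your plan takes twelve. A pool can score genes at least as reproducibly as the mean of its four members. The main error is bias from each sequence's off-target effects, so your plan would spend heavily on measuring the same biases again.

1. Mix the four siRNAs in equal amounts. Keep the total at your usual single-siRNA concentration, for example 5 nM each for 20 nM. All four then act on the target while each is diluted.

2. Check the format on a subset of genes. Support for pooling rests on limited cell types and products, and some labs favor singles. Run both formats with equal replication, and correlate each with a reference made by averaging another vendor's independent siRNAs. Expect low correlations. Bootstrap over genes to judge the difference, and keep pools unless singles are clearly ahead.

3. Screen the library in two independent transfections, with your usual controls. Compare the runs to catch failed plates. If they agree well, a third adds little.

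4. Calculate y = log2(count + 1) for every well. Then calculate z = (y − median)/(1.4826 × median absolute deviation), using that plate's library wells. This assumes most genes have little effect, so avoid grouping likely hits on one plate.

5. Average the two z values for each gene and sort. The most negative scores mark the greatest reductions in cell number.

6. Use the remaining budget on different sequences, beginning with your strongest candidates. An off-target hit can repeat perfectly, so matching duplicates do not validate a gene. Give these new siRNAs separate wells, since you now need to see whether several produce the phenotype independently.

You would also need separate wells for any seed analysis. For your ranking, expect similar quality at much lower cost, with no guarantee of greater accuracy.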